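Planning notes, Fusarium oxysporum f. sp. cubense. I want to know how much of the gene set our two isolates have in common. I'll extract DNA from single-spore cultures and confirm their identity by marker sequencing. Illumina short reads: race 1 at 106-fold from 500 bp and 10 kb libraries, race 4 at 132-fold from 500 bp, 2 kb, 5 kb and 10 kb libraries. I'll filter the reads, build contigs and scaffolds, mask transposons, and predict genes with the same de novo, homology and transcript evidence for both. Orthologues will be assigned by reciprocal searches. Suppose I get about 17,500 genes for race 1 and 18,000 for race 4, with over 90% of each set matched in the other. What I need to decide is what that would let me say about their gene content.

The main question is whether unequal assemblies could distort the comparison. Race 1 has fewer libraries, so its scaffolds may be more fragmented, and genes that are missing or split would appear specific to race 4. However, both isolates have more than 100-fold coverage and a 500 bp library, which is ample for assembling most single-copy coding sequence. The additional 2 kb and 5 kb libraries chiefly help to order contigs and bridge repeats. Short-read assemblies can omit appreciable DNA, but mostly in repeats, which are being masked anyway.

The direction of that error also matters. Losing genes from one assembly generally lowers the matched fraction of the other set, so it would not readily manufacture high overlap. Overturning the finding would require thousands of isolate-specific genes to have been missed, which is unlikely at this depth and with totals typical of the species. Errors involving a few hundred genes are plausible, though, and could account for much of the 500-gene difference.

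A related limitation is that Fusarium oxysporum carries transposon-rich accessory regions, where effectors and duplicated genes can be collapsed, masked or missed by prediction. Reciprocal searches also handle recent duplicates imperfectly. These effects matter for individual unmatched genes, but should shift the overall shared fraction only modestly.

The result would support saying that the two isolates have similarly sized, largely shared gene sets, with over 90% of each isolate's predicted genes having a counterpart in the other, or roughly 16,000 or more genes in common. It would not establish that race 4 truly has 500 more genes, or that the unmatched genes explain race differences. Those genes are candidates, and any particular absence should be checked by mapping the other isolate's raw reads against it.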